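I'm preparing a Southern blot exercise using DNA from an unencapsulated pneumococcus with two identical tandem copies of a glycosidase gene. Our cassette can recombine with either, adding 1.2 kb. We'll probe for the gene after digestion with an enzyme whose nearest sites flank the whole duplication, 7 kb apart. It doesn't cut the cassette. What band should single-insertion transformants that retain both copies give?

A construct with two possible landing sites does raise the question of which you will recover. Identical copies can yield knockouts at very different rates, for unknown reasons, so all your clones might carry the same insertion. That misleads people when their conclusion requires both copies to have been tested, as when they read unchanged phenotypes as redundancy.

Your measurement, however, is the length of a fragment containing both copies. An insertion in either lengthens it equally, so even completely one-sided recovery gives the same blot.

Pick transformants as usual and run parental DNA alongside. Expect one band at 7 kb for the parent and one at 8.2 kb for the transformants.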